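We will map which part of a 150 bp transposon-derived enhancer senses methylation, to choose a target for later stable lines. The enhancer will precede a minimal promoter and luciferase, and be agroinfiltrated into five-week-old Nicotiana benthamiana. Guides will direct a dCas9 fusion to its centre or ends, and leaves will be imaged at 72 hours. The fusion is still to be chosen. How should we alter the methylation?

Comments: The host can itself apply the modification under study. When a system has already filled its own demand, supplying more reveals little. A nitric oxide donor depolarizes isolated snail neurons, yet barely affects them in ganglia, whose own nitric oxide probably saturates the response.

Likewise, the leaf probably methylates some incoming DNA. A methyltransferase could then give a flat map, and we would discard good targets. Removing methylation can uncover a dependence that adding it conceals, so build the map around a demethylase.

1. Use dCas9-TET1, with dead TET1 and dCas9 alone to detect binding effects.
2. Compare each guide separately with a scrambled guide within leaves. Keep the central one, since editing appears to be local.
3. Run active and dead methyltransferase too, in case this enhancer stays unmethylated.
4. Bisulfite sequence the reporter before calling any position insensitive.
5. If the leaf seems saturated, test methylation gain in Saccharomyces cerevisiae, which lacks DNA methylation.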